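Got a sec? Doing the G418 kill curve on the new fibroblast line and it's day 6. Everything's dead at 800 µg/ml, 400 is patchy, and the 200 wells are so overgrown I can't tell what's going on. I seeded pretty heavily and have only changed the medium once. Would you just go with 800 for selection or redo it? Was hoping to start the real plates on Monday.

I'd redo it, and start the real plates on Monday anyway if the cells are easy to replace. G418 works best on dividing cells, so heavy seeding and infrequent feeding make a line look more resistant than it is. Your working dose is probably 400 to 600 µg/ml. Selection at 800 may well work, but it could cost you clones that express the resistance gene weakly.

For the repeat:

- Seed a 24-well plate at about 20% confluence and add drug the next day.
- Test 0, 200, 300, 400, 500, 600 and 800 µg/ml in duplicate.
- Replace the medium and drug every two to three days.
- Choose the lowest dose that kills everything in 7 to 10 days.

Use the same G418 stock for the curve and the selection, because potency varies between lots. If you make it from powder, calculate from the active fraction.

Keep the current 400 wells going with fresh drug too. Day 6 is early for G418, and if they clear by day 10 despite the heavy seeding, 400 is probably enough. Fibroblasts can linger as large, flat cells, so look for dividing patches, or remove the drug from one well and see whether anything regrows. The 200 wells can go.

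If Monday is transfection day, you won't add drug until Wednesday, so you should have that result in time. Split the cells to about 20 to 25% confluence as they go into selection, and run an untransfected plate alongside. If the dose is still unclear, divide them between 400, 600 and 800, then pick from the lowest dose at which the matching untransfected cells all die. Expect colonies in about two weeks.

If the cells are precious or primary with few passages to spare, wait for the new curve. If you can neither wait nor run several doses, 800 is the only one you know kills, so use that.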